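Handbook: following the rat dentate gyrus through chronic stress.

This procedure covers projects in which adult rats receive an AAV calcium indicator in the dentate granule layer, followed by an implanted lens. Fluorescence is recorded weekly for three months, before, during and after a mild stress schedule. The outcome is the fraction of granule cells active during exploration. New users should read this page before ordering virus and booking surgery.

1. Order GCaMP6f, accepting some missed small events. Sparse firing makes GCaMP6s and jGCaMP8s attractive, but strong granule cell expression of either can cause generalized seizures in mice. That evidence is limited, so verify what happens in rats.
2. Pilot several dilutions with the lens for all three months, and choose the lowest usable dose. Lower expression reduces risk, whereas changing promoter guarantees nothing.
3. Record EEG, EMG and video for 24–48 hours weekly in pilots and GFP controls. In mice, seizures cluster six to eight weeks after injection, possibly earlier with implants, and then mostly subside. First and last checks can therefore both look normal.
4. Calculate 19–23 Hz power in 5-second windows stepped by 2 seconds, and flag excursions above 2–3 standard deviations. Inspect them by eye, because artifacts also cross this threshold.
5. Search population fluorescence for huge events that build slowly, rise abruptly, plateau and decline. This only supplements EEG, since imaging sessions are brief.
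6. Report affected rats and analyze them separately. Include unstressed rats at matching times after injection, because rising excitability could resemble a stress effect.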